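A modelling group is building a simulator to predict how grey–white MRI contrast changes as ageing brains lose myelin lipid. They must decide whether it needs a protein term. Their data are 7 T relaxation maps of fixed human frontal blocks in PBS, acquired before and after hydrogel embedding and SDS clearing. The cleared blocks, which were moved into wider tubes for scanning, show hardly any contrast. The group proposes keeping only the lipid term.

The move to wider tubes suggests that the blocks swelled.

**Question 1. Why does that matter for the simulator?**

Cleared tissue can occupy up to about threefold its former volume and stays enlarged in PBS. A real protein contribution could be diluted until it is barely visible. Dropping that term would then make the simulator overpredict the effect of losing lipid.

**Question 2. What should the group measure before deciding?**

They should equilibrate the unstained blocks in 47.5% 2,2′-thiodiethanol (TDE) to stable size and rates, verify that grey and white volumes approach baseline, and rescan with a solvent reference. Taking C as the white-minus-grey difference, they should compute 1 − C(after)/C(baseline) for each rate in each medium. Running the simulator with both estimates shows whether its predictions depend on the choice.

**Question 3. Would returning contrast determine the protein coefficient?**

No, although it would undermine the case for lipids alone. Water content, remaining iron, uncleared lipid and TDE itself could all contribute. Recovery is also poorly documented, so they must quantify it themselves and assay adjacent tissue for iron and lipid.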